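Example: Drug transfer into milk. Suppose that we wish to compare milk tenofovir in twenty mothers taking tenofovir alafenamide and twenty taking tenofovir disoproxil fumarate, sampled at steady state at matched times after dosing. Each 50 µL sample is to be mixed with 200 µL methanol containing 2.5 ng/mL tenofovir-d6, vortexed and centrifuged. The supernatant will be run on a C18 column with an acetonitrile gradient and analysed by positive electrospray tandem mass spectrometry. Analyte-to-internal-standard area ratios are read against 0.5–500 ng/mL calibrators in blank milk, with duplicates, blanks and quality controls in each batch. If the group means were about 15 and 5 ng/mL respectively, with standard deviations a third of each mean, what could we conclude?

Methanol precipitation is borrowed from plasma work, where samples are fairly uniform and low in fat. Milk varies more, and its remaining lipids, lactose and salts could alter ionisation between donors. However, tenofovir-d6 essentially co-elutes with tenofovir and experiences the same suppression, while your milk calibrators cover the average matrix effect. Tenofovir is also very polar, so little will disappear into the cream. To explain your result, the ratio would need a threefold bias that tracked treatment, whereas residual errors are likely to be roughly 10–15% and unrelated to group.

The method also assumes that no tenofovir forms after collection, and milk enzymes could hydrolyse intact alafenamide. Creating the 10 ng/mL gap would take complete conversion of about 17 ng/mL of prodrug. Since it disappears from plasma within a few hours, that is an unlikely explanation, although prompt freezing is sensible, especially for early samples.

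You could conclude that milk tenofovir is about three times higher with alafenamide at the sampled times, with a rough 95% confidence interval of 2.4 to 3.7. Its lower plasma tenofovir doesn't contradict this, because the prodrug can enter tissues and release tenofovir there. Both concentrations imply tiny infant doses, roughly 2.3 and 0.75 µg/kg/day if they represent daily averages and intake is 150 mL/kg/day.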